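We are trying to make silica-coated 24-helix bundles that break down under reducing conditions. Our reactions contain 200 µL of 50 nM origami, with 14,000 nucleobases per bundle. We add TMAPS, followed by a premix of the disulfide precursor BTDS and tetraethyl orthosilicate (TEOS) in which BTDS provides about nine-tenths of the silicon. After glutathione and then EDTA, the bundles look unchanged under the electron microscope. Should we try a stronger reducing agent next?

Unchanged bundles can result when two precursors build a shell at different speeds. TEOS probably lays down a continuous network while the bulky BTDS lags behind, so your premix says little about what surrounds the DNA. A stronger reductant would find no disulfides to cut in that network.

Change the coating first by making BTDS the only precursor after priming. Concentration × volume × nucleobases per bundle gives you 140 nmol of nucleobases. Add 0.84 µmol of TMAPS (sixfold), then 17.5 µmol of undiluted BTDS (125-fold), and rotate for four days. The large dose and long wait make up for its sluggish growth.

Split the product, expose half to fresh 10 mM glutathione for three hours, and wash both halves. Give them at least three hours in magnesium-free Tris-acetate-EDTA, with uncoated and TEOS-coated bundles for reference. Only uncoated and reduced BTDS bundles should break up. If the unreduced half fails, coat longer with more BTDS.

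The kinetic explanation is inferred, and labs disagree on outcomes, so let this check decide.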